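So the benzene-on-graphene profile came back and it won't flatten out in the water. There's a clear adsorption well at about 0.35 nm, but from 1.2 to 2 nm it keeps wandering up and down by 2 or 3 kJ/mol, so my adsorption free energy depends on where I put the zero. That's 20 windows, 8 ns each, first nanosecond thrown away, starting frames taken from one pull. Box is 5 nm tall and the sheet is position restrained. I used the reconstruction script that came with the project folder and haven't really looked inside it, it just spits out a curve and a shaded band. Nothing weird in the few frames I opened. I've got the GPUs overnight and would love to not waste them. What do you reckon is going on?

I'd suspect the reconstruction script first. Benzene should feel almost nothing beyond about 1.2 nm, and 7 ns per window in bulk water should give wiggles of a few tenths of a kJ/mol, well below yours.

Before booking the GPUs, run the same data through WHAM or MBAR (gmx wham if you use GROMACS), plot the histograms, and analyse the two halves of the data separately. Also plot each window's mean restraint force with block errors, which should scatter around zero in the tail. That takes under an hour and separates these causes:

1. If WHAM is flat, the script is at fault. It may be fitting noise with a spline or a Gaussian process whose length scale is too short, often because it treats correlated frames as independent. Even correct block errors can leave a GP chasing model mismatch, so if its noise is fixed, try fitting one noise variance for histogram values and one for mean forces along with the kernel. Check the units, window centres and spring constant convention too, or simply use WHAM with bootstrapped errors.
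2. If the histograms barely overlap or the halves disagree, it's sampling. At 0.1 nm spacing, about 500 to 1,000 kJ/mol/nm² suits the tail, while much stiffer springs leave gaps. Add windows there, and discard more if the early data drift from the pull.
3. If both halves and both methods show the same bumps, check the coordinate. It should be only the z separation from the sheet's centre of mass. A 3D distance lets benzene slide sideways while staying near the surface. Also confirm that the equilibrated box is still comfortably over 4 nm tall and filled with water. A wrong coordinate means rerunning.

Once the setup checks out, I'd spend the night on two or three independent repeats of all the windows, around 10 ns each from freshly equilibrated starts, plus any gap fillers. Their spread gives you a trustworthy error bar.

Set the zero by averaging over 1.5 to 2 nm, and get the adsorption free energy by integrating the Boltzmann factor over the well, stating your reference thickness.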